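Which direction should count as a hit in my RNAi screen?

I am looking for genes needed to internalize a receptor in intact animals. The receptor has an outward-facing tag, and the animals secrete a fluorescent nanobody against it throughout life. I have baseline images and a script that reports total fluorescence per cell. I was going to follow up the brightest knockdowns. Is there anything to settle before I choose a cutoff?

Settle which pool you are imaging, or you could discard the genes you want. Nanobody rides inward with the receptor and can accumulate in endosomes despite quenching and degradation. When that pool dominates, blocking uptake tends to make cells dimmer.

In control images, compare summed punctate and diffuse fluorescence. Test whether the puncta are internal using Rab7 and AP-2 markers, plus photobleaching of directly tagged receptor. Surface receptor recovers by diffusion, whereas vesicles and some surface clusters recover poorly.

With internal signal I and surface signal S, a complete block dims the cell unless surface signal rises at least (1 + I/S)-fold. If I dominates, select knockdowns that lower both total intensity and puncta density. If S dominates, or you switch to pHluorin, brighter cells may be the hits.

Dimming has other causes, so confirm nanobody secretion and use a cytoplasmic red tag to check receptor expression and retention. The evidence for this behavior is narrow, so calibrate your cutoff with AP-2 loss in your own system.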